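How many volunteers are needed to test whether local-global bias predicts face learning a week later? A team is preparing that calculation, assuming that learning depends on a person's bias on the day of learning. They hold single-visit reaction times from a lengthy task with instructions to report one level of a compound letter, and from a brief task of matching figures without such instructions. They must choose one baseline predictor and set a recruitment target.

Most would adjust power using split-half h alone. But each score sums trait, state and noise. Halves share trait and state, while separate days share only trait. Hence retest ≈ stability × R, with R = 2h/(1+h) and stability = trait variance/(trait + state variance).

The predictive correlation here shrinks by stability × √R, so recruitment scales roughly as 1/(stability² × R). Directed bias retests around 0.3-0.4 despite high h. Matching tentatively approaches 0.7, and its few-trial R is too uncertain to cap that. Favour matching, and estimate stability from two visits before fixing recruitment.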